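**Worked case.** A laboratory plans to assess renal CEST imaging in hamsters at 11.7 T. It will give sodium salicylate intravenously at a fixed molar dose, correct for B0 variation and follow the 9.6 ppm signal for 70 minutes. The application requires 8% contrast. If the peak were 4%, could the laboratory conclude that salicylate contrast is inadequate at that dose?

**Analysis.** The conclusion would treat direct administration of a detected compound as the best possible case. Yet an organ receives only part of any dose. A rapidly converted precursor may deliver a larger part, more than repaying the time spent on conversion.

The 4% would thus describe one way of supplying salicylate, and might understate what the kidney can show.

In mice, aspirin DL-lysine, though silent until hydrolyzed, gives roughly threefold higher kidney contrast than equimolar sodium salicylate, probably because it distributes differently. Support for that ratio is slight, and it is not established in hamsters. Before rejecting the method, the laboratory should confirm tolerability and test freshly dissolved aspirin DL-lysine at the same molar dose. It should keep the saturation settings identical and compare entire baseline-subtracted curves, since hamsters may not share the mouse peak at 30–40 minutes.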